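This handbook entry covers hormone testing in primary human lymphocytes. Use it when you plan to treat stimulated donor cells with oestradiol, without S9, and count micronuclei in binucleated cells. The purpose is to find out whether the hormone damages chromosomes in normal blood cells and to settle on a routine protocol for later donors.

1. Compare three schedules of exposure plus recovery: 23 + 23, 48 + 23 and 23 + 48 hours. Standard exposures miss oestradiol in TK6 cells, where 48 hours detects it. Primary lymphocytes may or may not do the same.
2. Include vehicle and 40–60 µM oestradiol in each schedule, because that range is active in TK6 cells.
3. Add cytochalasin B for the final 23 hours only, so every arm collects binucleated cells over an equal window.
4. Keep cytotoxicity below about 50%, since heavier toxicity can produce misleading micronuclei.
5. Score each arm against its own vehicle, because culture ages differ. The 23 + 48 arm separates a need for more exposure from a need for more time.
6. Choose the protocol from the pattern. If nothing is positive, verify assay sensitivity before adopting an extra arm. If 23 + 23 is positive, keep it. If only the two longer schedules are positive, harvest later. If 48 + 23 alone is positive, adopt the 48-hour exposure.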